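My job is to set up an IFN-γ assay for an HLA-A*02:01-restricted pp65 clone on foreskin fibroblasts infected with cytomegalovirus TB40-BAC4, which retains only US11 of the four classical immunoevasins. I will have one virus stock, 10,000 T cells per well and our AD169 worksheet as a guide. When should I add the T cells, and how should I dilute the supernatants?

Everything on that worksheet assumes that one old laboratory stock is representative. Stocks change over their history in ways nobody chose, and those changes end up in the baseline. Fly workers meet this when an inbred parent line hatches badly, making a damaging mutation look harmless beside it.

My reference errs in the generous direction. AD169 supplies so much pp65 that presentation probably gets ahead of US11. If I count on a similar response, I could choose a silent time point, dilute away any remaining signal, and distrust a sound clone.

I need to allow for background readings from TB40-BAC4 when T cells go in at 48 hours, even with IFN-γ pretreatment and three immunoevasins gone. The evidence is mixed, and engineered cells present from infection can respond, so I'll test it here. I'll add T cells at 0, 24 and 48 hours at a fixed dose, then vary dose and effectors separately. Each run will include uninfected, peptide-loaded and AD169-infected fibroblasts. Only the positive controls get a dilution series, and the TB40-BAC4 supernatants go in neat.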